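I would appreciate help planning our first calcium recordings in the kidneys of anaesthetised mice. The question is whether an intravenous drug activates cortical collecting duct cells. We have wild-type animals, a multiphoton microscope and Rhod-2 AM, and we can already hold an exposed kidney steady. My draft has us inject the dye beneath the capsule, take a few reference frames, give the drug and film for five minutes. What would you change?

Change the delivery route first. Subcapsular dye lights up proximal tubules while leaving collecting ducts nearly empty, so even an active drug could give flat traces. Blocking export with sulfinpyrazone does not fix this.

Use micropuncture, piloting these settings. Dilute a DMSO stock of Rhod-2 AM to 100–200 µM in saline. Find superficial distal segments, which fill late after intravenous filterable green tracer. Through a sharp pipette a few micrometres across, infuse slowly into one or into the interstitium beside it. Repeat at several sites and wait about 30 minutes. Accept branching, cobblestone ducts only if they still flow and their cytoplasm clearly outshines uninjected regions.

Next, replace your reference frames with a full five-minute baseline at about 1 Hz. Loaded cells can spontaneously brighten roughly threefold, and a chance peak after dosing would look like activation. Calculate background-subtracted F/F₀ with F₀ taken between peaks, then compare changes in mean signal and peak frequency against vehicle, mouse by mouse. Watch luminal diameter for flow changes, and apply local ATP before declaring any cell unresponsive.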